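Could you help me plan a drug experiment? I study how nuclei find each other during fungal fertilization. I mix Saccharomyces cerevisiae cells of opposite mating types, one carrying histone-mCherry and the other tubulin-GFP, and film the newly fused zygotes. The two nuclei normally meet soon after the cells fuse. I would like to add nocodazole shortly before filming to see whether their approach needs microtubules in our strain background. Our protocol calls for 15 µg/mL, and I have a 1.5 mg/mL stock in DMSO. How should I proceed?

Your protocol's dose, about 50 µM, is the right place to start. It becomes a problem when it is borrowed for immediate treatment of a filamentous fungus. In Podospora anserina, bundles can survive 175 µM and clearing them takes about 350 µM, so a movement could wrongly appear independent of microtubules. Reports from different labs are mixed even there, and the requirement needs checking in each system. You are working in budding yeast, the organism for which the usual dose was established, so you can go ahead with it.

1. Mix the mating partners and wait until the first zygotes appear. Adding the drug at this stage keeps the treatment close to the event you want to test.

2. Add 10 µL of stock per mL of final medium just before use. This gives 15 µg/mL and 1% DMSO. Mix well and make sure no crystals have formed.

3. Treat a parallel sample with 1% DMSO alone. Give both samples the same temperature, handling and illumination. If you mount on agarose pads, put the drug or solvent in the pad too.

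4. Record both channels. As a routine check, note when the cytoplasmic microtubules disappear, and score from then onward. A dot of tubulin may remain at the spindle pole body.

5. Choose zygotes whose cells have fused but whose nuclei are still apart. Measure the distance between the nuclei over the whole recording, and calculate the fraction of pairs that meet. Repeat with independent mating mixtures.

6. Wash the drug out of one sample and look for microtubule regrowth and renewed movement, which would argue against general toxicity.

If the nuclei meet in DMSO but stay apart once microtubules are gone, conclude that their approach needs microtubules. Nothing in your setup calls for a stronger stock or a series reaching hundreds of micromolar.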